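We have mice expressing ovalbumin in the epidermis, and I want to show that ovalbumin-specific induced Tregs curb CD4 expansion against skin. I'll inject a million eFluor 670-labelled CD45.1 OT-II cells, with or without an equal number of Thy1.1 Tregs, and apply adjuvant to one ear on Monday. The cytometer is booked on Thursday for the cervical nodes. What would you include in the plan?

Book Friday and Saturday as well, with four or five mice per condition per session, and add spleen and ear to every collection. By Thursday, divided control cells may already be leaving, while your Tregs may be holding theirs in place. The treated nodes could then look fuller and more dye-diluted although the Tregs are working.

Use counting beads to enumerate CD45.1 responders in each organ, and follow their eFluor 670 peaks over all three days. Look for brighter, scarcer responders across organs with comparable viability. Node gains paired with spleen and ear losses suggest delayed departure.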